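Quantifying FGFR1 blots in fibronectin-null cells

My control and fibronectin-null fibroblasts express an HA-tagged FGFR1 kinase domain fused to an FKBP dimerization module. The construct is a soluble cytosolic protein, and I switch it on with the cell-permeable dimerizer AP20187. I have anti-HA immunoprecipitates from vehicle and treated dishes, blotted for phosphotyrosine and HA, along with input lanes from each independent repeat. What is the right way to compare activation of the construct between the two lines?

Best answer: Ordinary phospho/total is the right measure here. It can mislead in matrix mutants when a ligand is confined to the outside of the cell, because the lysate then includes internal receptors that the ligand never met, and their share may differ between genotypes. Your construct sits in the cytosol and its activator crosses membranes. There is no surface pool to account for, so you can work with the blots you have.

1. Choose unsaturated exposures within the linear range of detection. Compare lines only where samples from the same repeat were run on the same membrane, with the same dose and treatment time.
2. Measure the phosphotyrosine band at the size of the construct and the corresponding HA band. Subtract local background from each.
3. Divide phosphotyrosine by HA for every immunoprecipitate. This allows for differences in how much construct the beads recovered.
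4. Subtract each line's vehicle ratio from its dimerizer ratio to get induced phosphorylation. Keep the vehicle values for the figure, since a change in basal activity is worth seeing.
5. Divide the null line's induced value by the control value from that repeat.
6. Quantify HA in the inputs against a stable loading control. Kinase fusions can activate themselves when highly expressed, so the comparison is cleanest when the lines express similar amounts.
7. Plot every independent repeat with the mean and its uncertainty. Run statistics on the paired induced values or on the log ratios, counting separate experiments as your replicates.

A null-to-control ratio near one, with a reasonably narrow interval, means that the dimerizer induces similar phosphorylation of the construct in both lines. A consistent departure at matched expression means that its phosphorylation differs. Word the conclusion in terms of the construct, since the response of native FGFR1 to FGF is a separate experiment.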